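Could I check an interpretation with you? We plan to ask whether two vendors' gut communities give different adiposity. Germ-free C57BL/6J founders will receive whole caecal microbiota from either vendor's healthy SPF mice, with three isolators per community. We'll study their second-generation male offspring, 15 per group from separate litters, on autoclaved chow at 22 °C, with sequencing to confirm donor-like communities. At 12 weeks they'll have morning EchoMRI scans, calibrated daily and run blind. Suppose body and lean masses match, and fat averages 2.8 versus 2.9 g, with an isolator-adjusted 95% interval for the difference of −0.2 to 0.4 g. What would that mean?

The meaning depends on whether anything that travels with vendor source could hide a difference in fat. Host genetics would be the usual candidate, since vendors keep different substrains, but you are transferring only the communities into one C57BL/6J background. Studying second-generation offspring also leaves behind the founders' germ-free development. Any differences in milk or early colonisation that the microbes cause are part of the effect you want to measure.

Each community necessarily lives in its own isolators, so housing could be mistaken for microbiota, and fifteen mice are not fifteen independent colonisations. However, you have three isolators per community, separate litters and an interval that already accounts for the clustering. The two communities might also converge over generations on the same autoclaved chow, leaving little to compare, but sequencing that shows each still resembles its donor answers that concern.

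Gut contents could differ too. An enlarged caecum distorts body mass and composition when germ-free animals are compared with colonised ones, but both your groups carry complete SPF communities. With matching body and lean masses, and scans at the same time of day, there is little room for caecal contents to conceal a meaningful amount of fat.

That leaves the interval to be taken at face value. Against 2.8 g, your estimate is about 4% more fat in the second group, and the data are compatible with anything from roughly 7% less to 14% more. A small effect remains possible, while a difference of half a gram or more would fit poorly. A high-fat diet, thermoneutral housing or females might give another answer, but those are separate questions.

I would read it, with good confidence, as an informative negative result: these two communities produce similar adiposity in 12-week-old, chow-fed C57BL/6J males at 22 °C, with any difference unlikely to exceed about 0.4 g. Report it that way, with the interval, and run the study as designed.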